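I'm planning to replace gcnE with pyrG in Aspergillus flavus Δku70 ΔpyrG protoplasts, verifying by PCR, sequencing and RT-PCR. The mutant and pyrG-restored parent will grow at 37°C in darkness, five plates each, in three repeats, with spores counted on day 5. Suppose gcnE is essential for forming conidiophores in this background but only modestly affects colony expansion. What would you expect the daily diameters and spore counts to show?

Colonies widen by hyphal tip growth, whereas conidia need conidiophores, so the two measurements can change independently. Could transformation introduce a stray change that blocks sporulation? Occasionally, but Δku70 strongly suppresses ectopic integration, you're verifying the locus, and both strains carry pyrG. A second change would also have to restore development or badly impair growth to alter this prediction, which is unlikely.

I'd expect both strains to expand steadily, with the mutant's diameters modestly smaller and the gap widening daily. By day 5, the parent should be green and heavily sporulating, while the mutant should be pale mycelium yielding essentially no conidia in all three repeats, even after correcting for colony area.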